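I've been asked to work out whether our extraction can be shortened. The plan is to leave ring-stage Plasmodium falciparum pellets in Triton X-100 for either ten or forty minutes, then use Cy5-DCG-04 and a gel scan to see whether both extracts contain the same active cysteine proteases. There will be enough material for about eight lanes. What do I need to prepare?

Most people would pipette the probe from its DMSO tube and choose whichever extraction gave more bands. That could mislead me, since the stock is an ethyl ester that labels a range of proteins in ring extracts, with just a few active cysteine proteases among them. I might simply be rewarding the extraction that releases more bystanders.

So my first job is the base treatment, which sharpens specificity in this material. I'll let 2 µl of 1 mM stock stand with 16 µl of water and 2 µl of 100 mM NaOH for an hour. Ester hydrolysis is probably why it works, but I needn't settle that to use it.

Each extract gets split, with half receiving 10 µM ALLN for 30 min. Then everything gets 1 µM treated probe for an hour at room temperature, pH 5.5. That makes four equally loaded lanes. As it's my first gel, I'll fill the other four with untreated-probe equivalents, to see that the sensitive bands survive treatment while the rest fade.

I'll adopt the ten-minute extraction if its ALLN-sensitive bands match the longer one's.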